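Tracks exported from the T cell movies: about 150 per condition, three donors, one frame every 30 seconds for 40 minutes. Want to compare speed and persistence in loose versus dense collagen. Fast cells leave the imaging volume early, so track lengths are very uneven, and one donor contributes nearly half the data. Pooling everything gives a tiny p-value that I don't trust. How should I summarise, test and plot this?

Treat the donor as the replicate. Calculate one summary per donor per condition and compare the three pairs. The pooled p-value is too small because tracks from the same donor and gel are not independent, and weighting donors equally also stops the largest from dominating.

For speed, take each track's mean frame-to-frame speed, then the median for each donor and condition. Correct any drift first and keep the minimum track length low, around ten frames, because demanding long tracks selects slow cells. As a check, average across all steps within each donor and condition. Per-track summaries can overcount fast cells that leave and re-enter, so agreement between the two is reassuring.

For persistence, avoid whole-track displacement divided by path length, which falls as tracks get longer. Calculate that ratio over fixed five-minute windows, averaging within each track and then each donor. Directional autocorrelation is a good alternative if you want a persistence time, but use only short lags that most tracks reach. Report the fraction of time spent below about 2 µm/min too, since jitter in arrested cells looks like turning.

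Run a paired t-test on the donor summaries, using log speed so the effect is a ratio, and report the effect with its 95% confidence interval. Skip the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs. A mixed model adds little with so few donors.

Make a SuperPlot for each measure, with faint track points coloured by donor and large donor summaries joined across conditions. Also plot track durations, and repeat the speed analysis with cutoffs of five and twenty frames to see whether filtering drives the result. If all three donors shift together but the interval includes no effect, report a consistent but imprecise difference. More donors will help far more than more tracks.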